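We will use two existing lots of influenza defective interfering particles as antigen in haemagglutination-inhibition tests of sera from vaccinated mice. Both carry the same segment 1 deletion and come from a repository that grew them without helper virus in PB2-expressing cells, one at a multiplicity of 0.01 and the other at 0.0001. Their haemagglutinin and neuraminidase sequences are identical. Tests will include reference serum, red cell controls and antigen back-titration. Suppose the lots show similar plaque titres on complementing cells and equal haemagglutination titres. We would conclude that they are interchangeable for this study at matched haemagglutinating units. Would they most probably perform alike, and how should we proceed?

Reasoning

Haemagglutination inhibition depends on antibody preventing particles from bridging red cells, so antigens with identical surface proteins at matched haemagglutinating units should give matching titres. I want to see whether the different growth histories offer a credible way for that to fail.

In PB2-expressing cells, these particles replicate much like ordinary virus, and the higher multiplicity could favour additional defective genomes in other segments. One lot might then contain more noninfectious particles, or differ in interfering activity and interferon induction. That would matter in an infection or protection experiment. This test requires no replication, however, and a particle's internal RNA has little bearing on how antibody blocks its haemagglutinin. Similar plaque titres alongside equal haemagglutination titres also argue against a large excess of noninfectious particles in either lot.

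The lower multiplicity entails more rounds of growth, which could select variants with altered receptor binding or antigenicity, including neuraminidase variants that agglutinate red cells themselves. The identical sequences make that unlikely at any influential frequency. Glycosylation should be comparable, given the same glycosylation sites and the same kind of producer cell. Differences in particle shape or free haemagglutinin could change how much antibody is consumed per unit, but nothing here points to them, and I would expect any effect to sit within the usual twofold variation of the test. The reference serum and back-titration already provide a check on sensitivity and dose.

None of these possibilities looks strong enough to overturn the simple reading. The lots will most probably perform alike, and I am quite confident in treating them as interchangeable for this serology. I would go ahead as usual, at matched haemagglutinating units, with routine serum treatment and the controls already planned.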